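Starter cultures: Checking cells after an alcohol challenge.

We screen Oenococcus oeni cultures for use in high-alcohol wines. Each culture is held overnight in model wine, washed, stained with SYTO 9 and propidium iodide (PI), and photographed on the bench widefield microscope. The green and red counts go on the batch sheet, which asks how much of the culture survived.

1. Record the green fraction as maximum survival and the red as minimum damage. PI cannot displace SYTO 9 from the cell perimeter, so damaged cells apparently emptied of nucleic acids can remain green.
2. Re-image by structured illumination, because widefield blurs these hollow rings into dots. Findings vary between laboratories and mainly concern staphylococci, so check our strains.
3. Divide filled, PI-negative green cells by all cells, since rings count as damaged.
4. Withdraw both limits if red shells often surround green interiors, because extracellular staining exaggerates damage.
5. Plate a sample, since intact cells may not grow.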